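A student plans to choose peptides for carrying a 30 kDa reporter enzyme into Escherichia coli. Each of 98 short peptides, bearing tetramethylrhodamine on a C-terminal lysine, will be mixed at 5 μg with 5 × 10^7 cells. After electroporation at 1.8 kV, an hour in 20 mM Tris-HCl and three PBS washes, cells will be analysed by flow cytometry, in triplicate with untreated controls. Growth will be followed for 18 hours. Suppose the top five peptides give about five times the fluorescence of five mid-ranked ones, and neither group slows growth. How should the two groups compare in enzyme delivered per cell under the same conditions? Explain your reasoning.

The top five should not be expected to deliver five times as much enzyme. They might deliver more, about the same or less, and only a test with the enzyme can establish the order.

For the ratio to carry over, the same step would have to limit entry of both cargoes, which is unlikely. Tetramethylrhodamine is roughly 0.4 kDa, so the peptide largely determines the size and charge of the labelled molecule. The enzyme is about seventy times heavier than the dye, is roughly 4 nm across when folded, and has its own surface charge. It would dominate the conjugate's passage through the outer membrane, peptidoglycan and transient pores in the inner membrane. Delivery will probably fall for both groups, and the gap may narrow as entry comes to depend more on the pulse and the cargo.

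The fluorescence also includes peptide retained in the cell envelope, so some top scorers may simply bind better. Untreated controls cannot reveal this. Normal growth suggests that the labelled peptides are tolerated, but says nothing about their ability to carry protein.

The student should attach the enzyme to all ten peptides and electroporate equal molar amounts, including enzyme without peptide and unpulsed controls. After removing external enzyme with protease, the student can measure activity per cell, correct for each conjugate's specific activity, and choose carriers on that basis.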